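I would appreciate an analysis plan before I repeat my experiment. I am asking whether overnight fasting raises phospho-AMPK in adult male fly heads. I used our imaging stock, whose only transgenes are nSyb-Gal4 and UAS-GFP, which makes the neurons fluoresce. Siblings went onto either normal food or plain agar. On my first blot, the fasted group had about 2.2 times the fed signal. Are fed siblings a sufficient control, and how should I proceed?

The usual approach is to compare treated flies with matched untreated ones and normalize the phospho-AMPK signal. In neuronal Gal4 experiments, ordinary controls have a flaw when the treatment is RNAi: only the experimental flies express a hairpin, which can itself raise head phospho-AMPK roughly two- to threefold. Those experiments need a driven non-targeting hairpin. Your driver makes GFP protein, no hairpin is present, and both groups share one genotype. Fed siblings are therefore the right control.

1. Set up several independent cultures on the same food, at the same density and temperature. Choose the number of replicates before you begin.
2. Collect males of the same age, let them recover from anesthesia, and assign siblings from each culture randomly to fed and fasted vials.
3. Transfer both groups at the same time, one to fresh food and one to agar made with water. This equalizes handling and keeps the fasted flies hydrated.
4. After a fixed interval, snap-freeze both groups at the same time of day. Work quickly, because AMPK phosphorylation responds to stress.
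5. Separate the heads while frozen, and lyse equal numbers in cold buffer with phosphatase and protease inhibitors.
6. Run each fed and fasted pair on the same gel. Measure phospho-AMPK, total AMPK and a loading control within the linear range of detection.
7. Divide phospho-AMPK by total AMPK for each sample. Check total AMPK against the loading control to see whether abundance also changes.
8. Calculate fasted divided by fed for each culture. Test the log ratios against zero, then convert their mean and confidence interval back to fold changes. Count cultures as replicates, rather than repeated lanes.

If the interval lies above one, conclude that fasting raises AMPK phosphorylation in heads under your conditions. You do not need any additional fly lines.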